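Staining for the protein Vasa is supposed to show which parts of a fly ovary contain germ cells. In hybrids, however, early cells may display only the father's version, which a standard antibody cannot bind. They're scored as lost, however many ovaries you dissect. Replication never recovers a form that your detector ignores.

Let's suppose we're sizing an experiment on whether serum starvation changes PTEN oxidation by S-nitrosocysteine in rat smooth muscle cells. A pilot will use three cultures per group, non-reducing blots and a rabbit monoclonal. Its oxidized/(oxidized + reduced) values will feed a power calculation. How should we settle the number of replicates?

Before any statistics, ask whether both forms in that fraction are equally visible. If one is faint, differences in its amount can shrink towards background. Oxidized PTEN could be our paternal Vasa, leaving us to budget dozens of cultures for an apparently tiny effect, or abandon a real one.

S-nitrosocysteine does produce PTEN that at least one monoclonal sees poorly, probably because the epitope is masked, so the fraction runs low. Base the pilot on the reduced band divided by total-protein stain, which we'll call R. Within each group, calculate percent loss as 100 × (1 − R treated/R untreated). Check split lysates too: 20 mM DTT should bring the band back, and 20 mM ascorbate should not if it's a disulfide. Then calculate your replicates from the variation in percent loss between independent cultures.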